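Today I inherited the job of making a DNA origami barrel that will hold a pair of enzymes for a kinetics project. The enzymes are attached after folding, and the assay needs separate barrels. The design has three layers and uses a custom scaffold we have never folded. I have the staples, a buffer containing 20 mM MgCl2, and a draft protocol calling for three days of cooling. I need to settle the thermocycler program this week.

What I need to know is when this barrel actually folds. Three layers do not imply slow or cool folding. It could finish in 1–4 hours, possibly above 60 °C, and the rest of the three days would probably just give finished barrels time to clump.

Light scattering should tell me. Free staples contribute little, while a scaffold roughly doubles its mass as it binds them, so I expect a clear rise.

First, I will load the normal mixture, 10 nM scaffold and 100 nM staples in our buffer, into the temperature-controlled fluorometer. I will set excitation and detection to 350 nm and correct any offset between the monochromators.

Second, I will denature at 67 °C and descend in 1 °C steps, recording for about 30 minutes at each. High readings at the start may just be bubbles.

Third, I will mark the steps with large rises. These define my window. A heating curve would put it too high, because melting occurs above folding, and a hurried cooling scan would put it too low.

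Fourth, I will give each marked step enough time to plateau. That means 10–30 minutes for quick ones and about an hour wherever the trace is still climbing.

Fifth, I will program 15 minutes at 67 °C, the marked steps, and a quick drop to 4 °C. I must resist adding a gentle tail for safety, since that restores the warm time I am trying to remove.

Finally, aggregates scatter too, so I will inspect the leading band, slower bands and wells on an agarose gel, then image extracted monomers. Incomplete barrels would send me back to the window and its dwells. Abundant multimers would mean trimming warm time below the window. This approach rests on few designs, so these checks will decide whether my barrel needs longer.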